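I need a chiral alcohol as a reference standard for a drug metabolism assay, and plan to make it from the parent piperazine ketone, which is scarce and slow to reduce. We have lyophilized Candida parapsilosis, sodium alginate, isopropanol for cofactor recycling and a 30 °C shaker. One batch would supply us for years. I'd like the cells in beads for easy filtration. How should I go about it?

You want the beads only for handling, but making them means soaking your catalyst in a setting agent for hours. Such an agent can influence the chemistry as well as the firmness of the support, and a reaction that struggles to finish is where that will cost material.

For alginate, the agent is a metal ion. Most recipes specify calcium, and following them could leave an avoidable share of your scarce ketone unreacted.

I would try zinc first. Despite its reputation for toxicity, fresh zinc beads of this yeast can reduce slow, amine-bearing ketones much further than calcium beads. Nobody has established why, although the yeast's reductase does contain zinc. The penalty comes with repeated reuse, so it shouldn't affect a one-off preparation.

Dissolve 0.8 g alginate in 40 mL water at 50 °C and cool it. Add 4 g cells in 20 mL water and stir for an hour. Drip into chilled 2% w/v zinc chloride, sending a small portion into calcium chloride for comparison. Cure for 12 hours and wash three times in Tris. Shake 0.3 g beads per mL of 25 mM Tris, pH 7.0, with 10 mM ketone and 4% isopropanol. Follow a small vial of each for 24 hours, and confirm conversion and enantiomeric excess before committing the remaining ketone to zinc.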